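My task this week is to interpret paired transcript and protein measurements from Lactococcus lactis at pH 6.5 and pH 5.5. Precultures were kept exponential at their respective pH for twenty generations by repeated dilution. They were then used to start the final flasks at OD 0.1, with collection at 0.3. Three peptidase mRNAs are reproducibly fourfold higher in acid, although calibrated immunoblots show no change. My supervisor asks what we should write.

Fewer than two doublings would worry me if the flasks had been started from stationary cultures. An untreated overnight can switch on the treatment's own targets, leaving the control with inherited protein that masks induction. But these inocula had already spent twenty generations growing exponentially at their test pH. Whatever protein they passed on was already at the level appropriate to each condition.

The ordinary reading holds. I will write that the mismatch suggests post-transcriptional control, give confidence intervals for both ratios, and propose measuring translation and stability for the three peptidases.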